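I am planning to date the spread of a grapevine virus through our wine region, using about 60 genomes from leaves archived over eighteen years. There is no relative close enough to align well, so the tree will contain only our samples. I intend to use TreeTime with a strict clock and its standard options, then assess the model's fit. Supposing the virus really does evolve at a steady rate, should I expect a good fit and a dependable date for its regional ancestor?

Having no alignable relative leaves you without an outgroup, so TreeTime will select the root by root-to-tip regression. A steady rate then does not guarantee a good fit. With simulated strict-clock trees from constant-size populations, expect diagnostic failures roughly 20-40% of the time, caused by misplaced roots. A spreading plant virus lies outside those conditions, so take this as a risk to investigate, without assuming the same percentage. Your ancestor's date might shift or might barely move.

I would date the tree with treedater, BactDating or LSD, letting the package locate the root. In those simulated conditions, they fail about 5% of the time or less. Run DiagnoDating's posterior predictive and residual checks, testing residuals on posterior or pseudo-posterior trees.

Next, run your planned TreeTime analysis and repeat it with that package's root fixed and all other settings unchanged. Compare the roots, diagnostics and ancestral dates. If only the regression root fails, rooting is probably responsible. If both fail, keep the root under suspicion and also examine the clock, recombination, population structure and temporal signal.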